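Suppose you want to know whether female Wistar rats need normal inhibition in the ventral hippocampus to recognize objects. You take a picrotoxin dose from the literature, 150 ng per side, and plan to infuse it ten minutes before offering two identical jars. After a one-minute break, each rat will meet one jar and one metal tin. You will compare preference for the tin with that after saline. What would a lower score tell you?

By itself, it would tell you little about memory. In male Lister hooded rats, that supposedly subconvulsive dose, and even 100 ng, can give most animals wet dog shakes and a few of them seizures, with no aversive stress involved. They also explore the sample objects less. Laboratories get differing results, so in your females this is something to expect and check.

Run a pilot against saline first. Watch for thirty minutes, since signs emerge from five minutes onward, right across your test. Count shakes, convulsions and line crossings, and time exploration of every object. Preference is novel time minus familiar time, divided by their sum.

If you see signs or less sampling, try less drug and equalize sampling time. A deficit that survives, with no signs or hyperactivity, is likely genuine. One that disappears settles nothing.

Nor does your brief delay exclude the hippocampus: in those males, dorsal muscimol at 500 ng per side weakens preference at one minute. Add that condition if dependence matters.

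So pilot first, and while side effects remain, write "reduced novelty preference" and list them.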